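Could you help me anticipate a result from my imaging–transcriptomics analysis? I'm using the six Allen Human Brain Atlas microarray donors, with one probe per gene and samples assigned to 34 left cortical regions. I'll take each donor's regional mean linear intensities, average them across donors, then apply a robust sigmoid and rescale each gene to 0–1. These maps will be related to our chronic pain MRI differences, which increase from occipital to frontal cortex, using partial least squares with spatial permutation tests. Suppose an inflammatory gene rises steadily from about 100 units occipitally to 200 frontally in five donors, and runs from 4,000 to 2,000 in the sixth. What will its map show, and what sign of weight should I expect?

Averaging linear intensities lets each donor contribute according to its absolute signal, and a sigmoid applied afterwards preserves the resulting regional order. Here the sixth donor's 2,000-unit fall outweighs the other five donors' combined 500-unit rise. The occipital mean is (500 + 4,000)/6 = 750, and the frontal mean is (1,000 + 2,000)/6 = 500.

Your map will therefore run from near 1 occipitally to near 0 frontally, opposite to five of the six brains. Expect a negative weight, with the component oriented to correlate positively with your MRI differences. Spatial permutations won't detect this reversal. Normalise each gene within each donor before averaging, which should make the weight positive, and check by leaving out each donor in turn.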